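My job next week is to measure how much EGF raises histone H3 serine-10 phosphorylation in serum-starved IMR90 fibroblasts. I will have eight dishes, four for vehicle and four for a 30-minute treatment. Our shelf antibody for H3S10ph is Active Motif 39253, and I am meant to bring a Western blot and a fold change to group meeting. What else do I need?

Above all, I need a second antibody. Under these conditions, the detectable gain in phosphate sits on tails dimethylated at lysine 9, which 39253 cannot bind. I could come away with a fold change near one from cells that responded perfectly well.

I'll order Millipore 05-1354, against H3K9me2S10ph, and keep ours too, since the new one ignores S10ph alone. Both get tested on nitrocellulose carrying 0.5 and 1 µg spots of unmodified, K9me2, S10ph and K9me2S10ph tail peptides.

The dishes get about 24 hours without serum, then their half hour of vehicle or 750 pM EGF. I must save some cells to confirm that the cycle profiles match, or mitotic signal could mislead me.

Labs don't all get the same result here, so I want to see how our cells behave, with all eight lysates probed both ways. I'll divide each band by its loading control, then by that mark's vehicle average. An increase confined to the dual mark would mean our shelf antibody misses the response. I'm bringing two fold changes to the meeting.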